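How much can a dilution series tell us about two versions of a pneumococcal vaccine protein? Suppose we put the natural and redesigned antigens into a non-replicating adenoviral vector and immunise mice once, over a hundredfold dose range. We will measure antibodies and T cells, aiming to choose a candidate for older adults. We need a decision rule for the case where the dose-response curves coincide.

In mice, a variant can tie with wild type across adenoviral doses yet induce stronger responses as mRNA or adjuvanted protein. That is established for a HERV-K envelope point mutant in Ad19a, so a pneumococcal tie should count as unresolved.

To see why dilution need not help, let vectors enter cells at random, with mean multiplicity m. The fraction transduced is 1 − exp(−m), and each transduced cell holds on average m/[1 − exp(−m)] copies. For small m, these approach m and one. Dilution then reduces the number of producing cells while barely changing their individual output.

One possible explanation follows: if a single copy makes enough antigen to render the redesign irrelevant, the curves coincide at every dose. Other candidates are the vector's innate stimulation, a response ceiling and the absence of a boost. Adjusting the adenoviral regimen might address the last two, whereas another format is useful under all four. This gives the procedure.

1. Dilute until wild-type responses clearly decline. Rank the constructs there if they separate, and otherwise proceed.
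2. Make the main comparison with lipid nanoparticle mRNA, in about ten mice per antigen. Prime and boost with 1.5 µg in 100 µL, divided between the hind leg muscles. The protein alternative is 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS.
3. For mRNA, use ELISA and count IFN-γ/TNF-α double-positive splenic T cells after a 5-hour peptide stimulation. For protein, test 1:50 serum on cells expressing the natural antigen. Compare within a format, expecting mRNA responses below adenoviral ones.
4. Since people are the intended recipients, also look for differences in vector behaviour in donor-matched human monocyte-derived dendritic cells. Include empty vector, start at a multiplicity of 50, and measure surface antigen and viability at 48 hours.

Our rule for curves that still coincide at low doses is thus to keep the redesign and schedule the mRNA comparison.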